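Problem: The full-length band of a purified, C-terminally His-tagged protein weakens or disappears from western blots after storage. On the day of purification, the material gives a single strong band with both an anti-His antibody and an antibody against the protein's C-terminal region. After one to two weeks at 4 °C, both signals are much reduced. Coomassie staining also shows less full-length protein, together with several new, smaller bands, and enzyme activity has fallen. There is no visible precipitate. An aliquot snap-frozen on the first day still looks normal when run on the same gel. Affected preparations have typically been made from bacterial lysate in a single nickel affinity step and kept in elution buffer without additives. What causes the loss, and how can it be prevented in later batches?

The cause is almost certainly proteolysis by bacterial proteases carried through the nickel step. The smaller bands and falling activity show that the protein itself is being cut, beyond simple tag loss.

Purify quickly in the cold, with EDTA-free protease inhibitors during lysis and a thorough wash with 20 to 40 mM imidazole. Follow with ion exchange or size exclusion the same day. Exchange into storage buffer with 10% glycerol, adding 1 mM EDTA unless the enzyme needs metal, then snap-freeze single-use aliquots for storage at −80 °C.

Check activity in a thawed first-day aliquot. If freezing harms it, try 50% glycerol at −20 °C. Should clipping persist, use a protease-deficient host such as BL21, if you are not already.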